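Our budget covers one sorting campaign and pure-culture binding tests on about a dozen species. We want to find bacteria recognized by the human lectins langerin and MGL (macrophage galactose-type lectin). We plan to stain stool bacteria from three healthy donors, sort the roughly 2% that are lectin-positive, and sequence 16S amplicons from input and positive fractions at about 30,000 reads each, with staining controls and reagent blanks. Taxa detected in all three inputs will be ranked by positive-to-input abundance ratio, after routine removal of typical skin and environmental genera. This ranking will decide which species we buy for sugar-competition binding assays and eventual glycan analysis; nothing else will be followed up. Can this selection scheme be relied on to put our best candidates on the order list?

I need a good binder to survive staining, sorting, sequencing and filtering before it can be bought. Staining controls address background, and the later competition assays will test sugar dependence. Extraction and amplification biases should largely cancel when I compare a taxon with itself across fractions.

Sorting 2% caps enrichment at about 50-fold. An abundant species cannot reach that, since one making up 20% of the input can rise only fivefold. My highest ratios should therefore come from uncommon organisms.

Would I see those in the input? A fully stained species at 0.002% gives about 30 reads in the positive fraction but only 0.6 expected input reads. That means a 45% chance of detection per donor and about 9% across all three, even if everyone carries it. I would discard an ideal binder nine times out of ten, and differences between donors make that worse. Taxa scraping through with one or two reads would also have very unstable ratios.

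Next comes removal by genus. Sorted fractions have little biomass, so contamination is a real risk. But langerin and MGL both occur on antigen-presenting cells in skin, and skin or food organisms can really be present at low levels in stool. The list could delete relevant binders, whereas my reagent blanks give direct evidence about what the processing introduced.

Could follow-up repair either mistake? A false positive costs one purchase and fails in culture. A filtered-out binder is never tested, so I can't rely on this scheme to deliver the best candidates.

I'll keep the sort and change the selection. I'll admit taxa with solid read counts in the positive fractions, whether or not they appear in the inputs, and judge contamination against the blanks and staining controls instead of by genus. I'll then rank by a lower confidence bound on enrichment within each donor, treating input zeros as below detection, and order the top dozen, using recurrence across donors to settle close calls.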